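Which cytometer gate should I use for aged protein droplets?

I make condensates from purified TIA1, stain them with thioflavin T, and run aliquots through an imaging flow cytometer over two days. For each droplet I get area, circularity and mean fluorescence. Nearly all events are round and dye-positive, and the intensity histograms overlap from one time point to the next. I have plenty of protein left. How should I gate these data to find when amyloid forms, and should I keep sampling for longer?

**Best answer:** The natural first move is to gate on events brighter or less circular than those at time zero. That gate could stay empty while your tube makes fibrils. Liquid droplets already light up thioflavin T, probably by hindering its rotation, and they can keep their appearance during conversion. The evidence for this is limited and visual, so test your readout against the whole sample.

Put a fresh mixture in a sealed plate with 10–20 µM dye. Starting immediately, read every 15 minutes at 440 nm excitation and 485 nm emission, holding temperature and agitation constant. Choose a gain at which preformed fibrils stay on scale, and subtract a protein-free dye blank.

If the signal climbs clearly beyond drift, report when it gets halfway from its initial value to its plateau, across independent preparations. Keep recording if it has not levelled off. Adding fibril seeds should shorten that time.

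Then compare fresh and aged material by negative-stain electron microscopy. A sustained rise together with new, unbranched fibrils counts as conversion, even if your histograms never move.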